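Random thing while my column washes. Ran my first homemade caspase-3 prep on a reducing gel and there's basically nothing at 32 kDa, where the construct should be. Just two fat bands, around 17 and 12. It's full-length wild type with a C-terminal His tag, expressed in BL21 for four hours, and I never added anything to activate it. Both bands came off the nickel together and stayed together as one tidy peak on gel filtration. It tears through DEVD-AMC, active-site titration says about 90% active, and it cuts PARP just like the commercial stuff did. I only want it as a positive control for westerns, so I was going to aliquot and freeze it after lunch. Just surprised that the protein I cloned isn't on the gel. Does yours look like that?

That's exactly what a good caspase-3 prep looks like. The wild-type proenzyme processes itself when overexpressed in E. coli, so your 32 kDa protein is on the gel as its large (17 kDa) and small (12 kDa) subunits. Two of each form the active enzyme, which is why they stay together on nickel and gel filtration and only separate in SDS.

Go ahead and freeze single-use aliquots at −80 °C after lunch. On westerns, expect the usual cleaved caspase-3 antibodies to detect the 17 kDa band and anti-His to detect the smaller one.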